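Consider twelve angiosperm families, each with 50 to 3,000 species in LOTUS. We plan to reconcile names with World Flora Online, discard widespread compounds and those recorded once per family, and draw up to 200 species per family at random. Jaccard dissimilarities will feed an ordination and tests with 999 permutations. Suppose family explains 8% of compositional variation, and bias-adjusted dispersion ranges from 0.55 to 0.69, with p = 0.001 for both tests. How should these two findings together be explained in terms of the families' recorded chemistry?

I first wonder whether sampling depth could create the dispersion range. Random subsampling leaves average pairwise dissimilarity unbiased, and the adjustment addresses small-sample centroid bias. With 50 to 200 species, I would roughly expect errors of 0.01 or 0.02, far short of the 0.14 spread.

Could unequal dispersion explain the family effect? It can distort the permutation p-value with unequal groups. But with roughly 1,000 to 2,000 species, coincident centroids would yield only about 0.5% to 1% explained variation, well below 8%.

I also need the scale. Distances to centroid of 0.55 and 0.69 imply typical pairwise dissimilarities of roughly 0.78 and 0.98, so even the tightest family has limited overlap. Near that ceiling, sharing characteristic compounds both tightens a family and displaces its centroid, so the two tests can reflect the same chemistry.

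I would say that families differ modestly in their recorded, filtered compound profiles and also in how consistently their species share them. Some have a recurring set of compounds, while others contain species with almost no recorded overlap, and 92% of variation remains within families. That does not imply twelve distinct clusters, and the heterogeneity includes uneven reporting as well as biology.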